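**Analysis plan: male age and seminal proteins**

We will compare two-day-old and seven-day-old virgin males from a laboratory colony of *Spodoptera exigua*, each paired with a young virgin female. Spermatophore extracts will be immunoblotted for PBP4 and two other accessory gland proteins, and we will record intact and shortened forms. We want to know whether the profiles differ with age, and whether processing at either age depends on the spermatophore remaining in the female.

**Sampling and interpretation.** Dissected spermatophores form amid female secretions, which obscures each sex's role. We will therefore gently remove each female five minutes into copulation and keep the male alive, because he completes his spermatophore outside her. PBP4 is still cleaved there, most likely by a male protease. Success rate isn't established, so both age groups will include spare pairs. Finished spermatophores will be frozen at one common interval after coupling begins and blotted beside accessory glands from virgin males of matching age. Cleavage beyond that reference will be scored as not requiring her continued presence.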